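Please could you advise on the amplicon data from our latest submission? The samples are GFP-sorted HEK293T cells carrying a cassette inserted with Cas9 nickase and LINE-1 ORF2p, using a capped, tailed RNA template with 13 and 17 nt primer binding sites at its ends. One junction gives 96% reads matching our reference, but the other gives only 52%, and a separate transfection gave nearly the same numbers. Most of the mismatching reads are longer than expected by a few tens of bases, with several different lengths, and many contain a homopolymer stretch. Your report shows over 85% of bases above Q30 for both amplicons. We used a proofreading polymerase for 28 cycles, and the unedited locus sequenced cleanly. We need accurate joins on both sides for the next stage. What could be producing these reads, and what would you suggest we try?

The likeliest source is priming on the template's poly(A) tail. ORF2p favours poly(A) and tolerates mismatched primers, so it can apparently start there instead of at a short binding site, leaving variable additions at the first-strand junction that GFP sorting won't remove. Your quality scores, clean control and reproducibility argue against a sequencing fault, and PCR slippage would mainly vary a run that was already there.

To confirm this, align the longer reads to the full transcript, including the tail and any vector-derived bases. Tail priming predicts A or T runs at the junction corresponding to the RNA's 3' end, often beside a duplicated binding site. Extra bases matching the guide scaffold would instead suggest copying of the guide, while duplicated genomic flank points to imperfect flap resolution, for which I would move that nick.

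I would first lengthen both binding sites to about 30 nt to favour correct priming. This should reduce the errors at similar yield, whereas going to 50 nt can cost efficiency. The gain may vary by locus, so measure yield and resequence both junctions, keeping the analysis window wide enough to catch deletions too. If other errors persist, try different guides. A shortened or absent tail is a later option, but risks yield because the tail supports both RNA stability and ORF2p binding.

If yield falls too far, keep the present template and screen single-cell clones across both junctions. Up to about half may be correct, so 24 should give you several. Short-read PCR can overstate the accurate fraction, so with either template, confirm the whole insert with long reads.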